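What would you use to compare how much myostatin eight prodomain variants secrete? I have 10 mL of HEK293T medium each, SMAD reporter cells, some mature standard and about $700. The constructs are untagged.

I'd use a reducing Western blot with an antibody against mature myostatin. Prodomain variants can change latency and epitope masking, which could skew a reporter assay or ELISA, whereas denaturation puts them on an equal footing. Allow roughly $400 to $500 for an antibody validated on reduced protein.

1. Clear the media by centrifugation and aliquot into low-binding tubes. You'll also need wild-type and empty-vector media prepared the same way.
2. Run a pilot with 20 µL of neat medium beside 1, 3, 10 and 30 ng of standard. If the signal is weak, concentrate 2 mL tenfold on a 10 kDa filter. This works best with serum-free medium, since concentrated albumin distorts lanes.
3. Heat with 100 mM DTT, run equal volumes on a 4 to 20% gel, and transfer to 0.2 µm PVDF to retain the small mature chain. Include wild type and standards on every blot.
4. Quantify the mature band at about 12.5 kDa and the precursor at about 50 kDa within the linear range. Report both relative to wild type, so that poor furin cleavage isn't mistaken for poor secretion. Their sum is approximate because they transfer differently.
5. Confirm differences across three independent transfections, ideally normalized to a cotransfected control. Keep the cell pellets, since strong lysate signal with little in the medium suggests retention.

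Your reporter cells make a cheap follow-up. Titrate each medium untreated and after acid activation (pH 2 to 3 for an hour, then neutralized) against the standard to compare free and releasable activity. Treat the empty-vector medium identically, because acid can also activate TGFβ from cells and serum, making poor secretors look better than they are. If that control signals, assay with and without 100 nM GASP1, a selective myostatin and GDF11 antagonist, budget permitting. Convert both readings to concentrations and count only the difference as myostatin activity.

A total myostatin ELISA is better if expression is too low to blot or you need to resolve differences below about twofold. It would take most of your budget, and you'd need to check dilution linearity and spike recovery for each variant.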